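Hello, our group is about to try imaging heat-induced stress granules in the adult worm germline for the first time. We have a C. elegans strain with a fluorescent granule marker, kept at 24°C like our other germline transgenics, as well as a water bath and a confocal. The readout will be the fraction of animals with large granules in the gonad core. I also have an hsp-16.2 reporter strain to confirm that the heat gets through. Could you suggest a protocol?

The most important change is to rear your animals at 20°C from hatching onward. Keeping transgenics at 24°C helps expression, but turns large core granules from the usual outcome into a rarity. Your hsp-16.2 control would miss this, as would looking at oocytes, because both still respond. Should your marker silence, move to a TIAR-1 knock-in or CGH-1 staining instead of relying on a last-minute temperature shift.

Plate L1s with ample food and note the incubator's true temperature. Pick mid-L4s around two days later. After 18–20 more hours at 20°C, seal the seeded plates and bathe them at 31°C for three hours, keeping some unheated. Go directly to the microscope.

Use an initial heated and unheated set to define large, small and absent core granules, disregarding perinuclear P granules and counting oocytes on their own. Around nine in ten heated animals should show large ones, against very few controls. Otherwise, revisit rearing and genotype before adding heat.

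This advice rests on limited evidence for heat alone, and a parallel 24°C plate will let you test it.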